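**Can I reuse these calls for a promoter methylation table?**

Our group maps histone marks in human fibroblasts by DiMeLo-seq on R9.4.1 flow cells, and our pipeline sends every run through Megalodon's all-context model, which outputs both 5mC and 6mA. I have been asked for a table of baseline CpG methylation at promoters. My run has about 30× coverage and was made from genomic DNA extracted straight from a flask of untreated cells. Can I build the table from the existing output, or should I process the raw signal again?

Use the Megalodon CpG calls you already have. Apply your usual confidence and coverage filters, then summarise the methylated fraction over each promoter.

Reprocessing is warranted when the sequenced molecules carry added 6mA, as they do after Hia5 labelling. Methylated adenines alter the current around neighbouring CpGs, and the all-context model then becomes much worse at telling whether those CpGs are methylated. For your group's labelled libraries, I would take CpG calls from Nanopolish or nanoHiMe.

Your DNA, however, came directly from untreated cells and never met an adenine methyltransferase. Human DNA has little or no 6mA of its own, so there is essentially nothing to interfere, and Megalodon calls CpGs well under those conditions. The pipeline produces a 6mA output because the model scores adenines in any sample. You can disregard it here.

Your coverage is reasonable for promoter summaries. Include the number of informative reads beside each estimate so that poorly covered promoters are easy to spot, and go ahead with the table.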